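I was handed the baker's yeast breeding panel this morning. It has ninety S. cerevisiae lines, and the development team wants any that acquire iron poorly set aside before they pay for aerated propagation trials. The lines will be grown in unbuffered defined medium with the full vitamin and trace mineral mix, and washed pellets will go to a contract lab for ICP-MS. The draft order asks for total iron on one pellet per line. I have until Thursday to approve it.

Would a poor acquirer actually contain less iron? It might not. Amply fed yeast with defective high-affinity uptake can hold Fe, Cu, Co, Mn and Zn steady and show only extra molybdenum. Adding Mo to the order is therefore my main change. I still want Fe and Cu, since uptake defects can lower them, including in industrial strains.

First I need a pilot, because the Mo-only profile rests on little evidence and may not carry over to baking lines. I'll check that our mix gives measurable cellular Mo, then put FET3, FTR1 and CTR1 deletions, their parent and an iron-limited baking line through our harvest and washes. If Mo doesn't rise, I can't rely on it. I'll look at their Fe and Cu too.

For the panel I'll request four cultures each, as going without replicates could cost half the hits. The order should cover Mo, Fe, Cu, K, Mn, Mg, P, S and Zn, with Co and Cd only if we supply them.

After adjusting for biomass and plate, I'll take Z = (line value − reference median) / robust standard deviation. Mo above 3.5, Fe below −3.5 or Cu below −3.5 earns a closer look. Control recovery and the false discovery rate may move those limits.

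For high Mo, with or without low Fe or Cu, my first guess will be iron shortage, perhaps through weak copper delivery. Damaged mitochondria are the main competing explanation, especially if K and Mn drop. Low Mg, P and Co would point me toward the vacuolar ATPase.

I won't reject a line on Mo alone, since some mitochondrial and transcription defects look identical. Candidates get a chelator growth test, an iron-regulon assay, and iron or copper supplements to see whether growth and Mo normalize. I'll also compare glycerol growth with and without supplements and log spent-medium pH. My report must say that unflagged lines could still have iron defects.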